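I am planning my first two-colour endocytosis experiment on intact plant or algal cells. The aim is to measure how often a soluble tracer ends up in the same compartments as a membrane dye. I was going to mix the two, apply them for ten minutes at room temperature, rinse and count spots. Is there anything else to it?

Yes, do the loading on ice. Walls can slow dyes unequally, so vesicles made during a brief warm pulse may contain just one and look sorted. Cold suspends internalisation until both have arrived.

Prechill, apply the mixture for roughly 45 minutes on ice, rinse cold, then warm for about 40 minutes. Score the fraction of soluble-tracer spots carrying membrane dye against warm-loaded controls chased equally long. A mismatch that vanishes was probably due to staining or detection. Support comes from only a little work in Chara, so vary loading time and verify that your cells recover.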